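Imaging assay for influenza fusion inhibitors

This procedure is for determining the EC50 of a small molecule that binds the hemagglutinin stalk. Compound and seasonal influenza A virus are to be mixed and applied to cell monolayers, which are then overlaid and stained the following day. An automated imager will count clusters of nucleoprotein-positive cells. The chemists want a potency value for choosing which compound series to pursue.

A quick run with compound only in the inoculum could make a useful inhibitor look weak. Clusters grow after the inoculum is removed. At least one stalk antibody loses roughly 3- to 17-fold in potency against some influenza A viruses on MDCK-SIAT1 cells when absent during that period. Whether a small molecule does likewise needs testing.

1. Preincubate virus with about eight threefold compound dilutions, in triplicate, so that the curve spans the expected EC50.
2. After adsorption, add overlay containing the matching compound concentration and leave it until fixation. This lets the compound act throughout cluster growth.
3. Run a parallel series with compound-free overlay, giving each series its own vehicle controls. The ratio of EC50s shows how much washout costs this compound.
4. Fix the imager's threshold at five or more infected cells per cluster, because counting single cells measures something different.
5. Record dosing times with each result, since continuous dosing captures inhibition of spread as well as of the first infection.

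Give the chemists the continuous-exposure EC50 for ranking their series.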